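In isolated rat extensor digitorum longus (EDL) tested within minutes at 37°C, two lengthwise passes of a 30G needle lower maximal specific force by about 30%. If you plan around uninjected force, or allow only a few percent for the needle's cross-section, you will overestimate your baseline and could mistake a harmless agent for a toxic one.

The loss comes from the needle procedure itself. Dry passes reproduce it, and 10 µL of saline per pass adds nothing detectable. One possible explanation is that a lengthwise track crosses and disables many oblique fibers, although gripping or stretching the muscle during injection could also contribute.

Expect vehicle-injected EDL to produce about 0.7 times your uninjected force. If you need more, add a handling-only group to find which step to change. If handling alone weakens the muscle, try gentler handling first. Otherwise, try fewer or shorter passes.

Look for damage at 100–200 Hz, where the deficit is clear. It can go undetected at 1 or 60 Hz, so a normal twitch does not show that a muscle is intact.

When testing a challenge such as hypoxia, report both absolute specific force and the fraction of each muscle's post-injection baseline. Untreated and saline-injected EDL retain similar fractions after acute hypoxia, so normalizing alone hides the injection loss.

The loss is not established for other muscles, needles, paths or larger volumes, or in living animals or after recovery. In those settings, inject vehicle into four or five muscles, leave the opposite muscles uninjected for the same time, and compare maximal specific force. If they match, ordinary vehicle controls are enough. If the injected muscles are weaker, plan with your measured ratio.

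The usual comparison of an agent with an identically injected vehicle remains valid, because both groups bear the same procedural cost. Uninjected benchmarks also remain right when you add the agent to the bath and no needle enters the muscle.

When you inject isolated EDL, keep the passes and handling consistent, and run time-matched untreated, needle-only and vehicle groups. Needle-only versus untreated gives the cost of the whole procedure, and vehicle versus needle-only gives the cost of the fluid. Plan for a baseline about 30% lower, and judge your agent against the injected vehicle.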